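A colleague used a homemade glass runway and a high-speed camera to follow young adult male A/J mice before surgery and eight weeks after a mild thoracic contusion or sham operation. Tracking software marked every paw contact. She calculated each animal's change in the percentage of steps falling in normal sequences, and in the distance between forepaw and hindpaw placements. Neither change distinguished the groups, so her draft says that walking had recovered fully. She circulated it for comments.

The conclusion is premature. Her measures are essentially regularity index and print position, and A/J mice look impaired on both before anyone operates. Expect only about half their steps to fall in regular sequences. A mild lesion may add little to that disorder, whichever camera records it, and subtracting the baseline cannot restore sensitivity.

She should reuse the paw contacts to measure support patterns. Her main outcome should be girdle support, calculated as 100 × frames with only both forepaws or only both hindpaws down / all analyzed frames. The percentage of frames with four paws down should come second.

She should average at least three uninterrupted crossings per mouse per session, then compare changes between injured and sham animals with two-sided tests. She also needs to adjust for speed, since slow mice keep more paws down.

Support for these outcomes is limited and comes from CatWalk, so she should label the reanalysis exploratory and confirm it in her next cohort. A persistent deficit on the Basso Mouse Scale would also suggest that her original measures missed the injury.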